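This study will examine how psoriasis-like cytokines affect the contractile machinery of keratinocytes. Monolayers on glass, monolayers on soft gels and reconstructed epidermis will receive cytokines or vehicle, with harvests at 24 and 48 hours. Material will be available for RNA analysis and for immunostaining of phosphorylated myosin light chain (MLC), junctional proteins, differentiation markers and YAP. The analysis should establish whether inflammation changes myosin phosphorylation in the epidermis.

The primary endpoint will be phospho-MLC in reconstructed epidermis at 24 hours. We anticipate a decrease there and an increase in monolayers on either substrate. Pooling models could therefore cancel real effects, and substituting soft gels for tissue could invert the conclusion.

For both the Ser19 and Thr18/Ser19 forms, each model will have its own ratio, R = (treated mean − background)/(vehicle mean − background). Independent cultures will be the replicates. After mapping vehicle tissue, we will assess the whole epidermis, individual layers and border continuity. Pilot cultures will determine sample size, since support for the reversal is limited and no standard fold change exists.

Secondary endpoints will be E-cadherin, β-catenin and keratin 10 staining through 48 hours, and the background-corrected nuclear/cytoplasmic YAP ratio. Junction disruption and YAP entry are expected across models and will not count as evidence of myosin activation.

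Stimulation will be verified by IL-36γ induction and increased phospho-MLC in parallel monolayers. Reduced tissue staining will not justify excluding a run. Conclusions will concern phosphorylation, as force is not measured.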